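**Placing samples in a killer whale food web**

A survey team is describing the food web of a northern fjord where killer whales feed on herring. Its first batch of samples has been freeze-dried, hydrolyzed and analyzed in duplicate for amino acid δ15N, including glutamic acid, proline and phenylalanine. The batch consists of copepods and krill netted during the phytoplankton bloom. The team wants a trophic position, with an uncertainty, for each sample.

The choice of equation depends on the organism analyzed. In cetacean skin, the gap between glutamic acid and phenylalanine can widen much less per trophic step than is usually assumed, leaving killer whales about two levels too low. For that tissue, TP = 1 + (Pro − Phe − 3.1)/4.5 is worth trying, although results vary among laboratories and it must be checked against known diets for each species.

These samples, however, are zooplankton supported by algae, the kind of consumer for which the standard calibration is well established. The whales higher in the food web have no bearing on the calculation, so proceed in the ordinary way.

1. Inspect the chromatograms and standards. Reject overlapping peaks and any that are too small to give consistent duplicates.
2. Average the accepted replicates for glutamic acid and for phenylalanine.
3. Calculate **TP = 1 + (Glu − Phe − 3.4)/7.6**. Here 3.4‰ is the difference between the two amino acids in algae, and 7.6‰ is its increase with each trophic step. A gap of 11.0‰ therefore corresponds to TP 2.
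4. Propagate the error as SD = √[sGlu² + sPhe² + sβ² + (sΔ × (TP − 1))²]/7.6. The terms sGlu and sPhe are analytical standard deviations, while sβ and sΔ are the published standard deviations of the algal offset and the enrichment per step.
5. Compare the estimates with the animals' biology. Grazers should lie near 2, and omnivores somewhat higher. A value well below 2 calls for another look at peak integration and calibration.

Report each estimate with its uncertainty and the constants used. No separate phytoplankton sample is required, because phenylalanine carries the baseline signal within each consumer. The choice of equation will need revisiting if a later batch includes whale biopsies.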